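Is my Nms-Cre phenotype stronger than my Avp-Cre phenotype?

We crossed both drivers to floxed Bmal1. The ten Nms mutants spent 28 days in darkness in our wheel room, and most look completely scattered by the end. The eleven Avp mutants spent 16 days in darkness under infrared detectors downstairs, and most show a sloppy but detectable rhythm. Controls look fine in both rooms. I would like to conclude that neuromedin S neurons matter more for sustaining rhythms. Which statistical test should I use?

No test can separate genotype from recording method and duration in that design. Your Avp mice might look just as scattered after a month upstairs. That knockout typically hangs on to a weak home-cage rhythm but loses its wheel rhythm around 10–20 days into darkness. Nms knockouts also fade on wheels, while their movement and temperature rhythms resemble those of Avp knockouts. People expect a wheel to bring out whatever rhythm is left, but you cannot rely on that here.

The essential fix is to run both lines, with littermates, on the same equipment for the same four weeks. Fit the wheel cages with infrared detectors, and house a parallel set without wheels if you can.

Next, give every mouse two chi-square periodograms per readout, say for days 2–10 and 20–28. Avoid pooling the month, because a good first week can earn a pass for an animal that later falls apart. Mark when that happens on each actogram. Make sure nine days is enough to detect your controls' rhythms, and that "arrhythmic" mutants haven't simply quit running. Report the rhythmic fraction for each window, and then compare lines within one assay and window using Fisher's exact test.

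The extra readouts help explain any loss. If running goes while movement stays rhythmic, think of an output-specific problem. If everything goes only when a wheel is present, think of wheel access. If mice without wheels lose it too, think of time in the dark.

Should you want to claim the SCN itself has stopped, you will need to measure it. Follow shell and core separately through each cycle in PER2::LUC slices, and check any mismatch with behavior by cell-specific fiber photometry. Remove a 24-hour moving average, smooth, and measure intervals between peaks, each defined as halfway from an upward zero crossing to the next downward one.

Other labs have had mixed results, and nobody should treat wheels as a proven cause, so let your parallel groups confirm the pattern.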